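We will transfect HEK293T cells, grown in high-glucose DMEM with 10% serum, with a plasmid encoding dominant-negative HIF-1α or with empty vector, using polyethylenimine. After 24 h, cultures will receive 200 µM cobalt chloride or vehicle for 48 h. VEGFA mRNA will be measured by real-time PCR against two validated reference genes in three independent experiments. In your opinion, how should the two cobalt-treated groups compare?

Cobalt inhibits the hydroxylation that marks HIF-α for destruction, so endogenous HIF accumulates, pairs with ARNT and drives VEGFA transcription. A typical dominant-negative HIF-1α competes for ARNT and, if it retains DNA binding, for hypoxia response elements, without activating transcription. HEK293T cells transfect efficiently with polyethylenimine, so the protein should be abundant when cobalt arrives and remain so through the harvest at 72 hours.

One concern is that 48 hours of 200 µM cobalt could injure the cells enough for VEGFA to reflect toxicity. Some slowing of growth and loss of viability are plausible, but this is within the usual working range, and serum binds part of the cobalt. Both groups receive the same cobalt and transfection treatment, and you have two validated reference genes. To overturn the comparison, injury would have to be severe or very different between plasmids, and neither is likely in high-glucose medium with 10% serum.

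Incomplete inhibition matters more for the size of the effect. Untransfected cells will respond normally, and some VEGFA expression is independent of HIF. As a rough illustration, if cobalt gives a fourfold induction, 70% of cells are transfected and the construct blocks 80% of the induced expression in those cells, the culture would still reach about 2.3 times baseline. That is around 40% below the empty-vector value, so the difference is diluted but remains measurable.

I would expect VEGFA mRNA to be lower in the cobalt-treated dominant-negative group than in the cobalt-treated empty-vector group, roughly by a third to a half, while probably remaining above vehicle levels. Your vehicle groups will show how much of that difference represents a blunted cobalt response, and the design is suitable as it stands.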